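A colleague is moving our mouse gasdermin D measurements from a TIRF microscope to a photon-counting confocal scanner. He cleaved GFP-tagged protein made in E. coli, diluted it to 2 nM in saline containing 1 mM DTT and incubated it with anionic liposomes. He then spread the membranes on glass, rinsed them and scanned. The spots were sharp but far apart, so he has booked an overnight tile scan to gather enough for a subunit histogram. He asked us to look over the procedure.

Remake the sample without DTT before scanning more area. At this protein concentration, 1 mM DTT can strongly suppress stable membrane association, as can TCEP or 2-mercaptoethanol. Uninserted protein leaves with the rinse whichever microscope follows, so a longer scan would describe only what stayed behind.

1. Use neutral HEPES-buffered saline for dilution and incubation. For both the gasdermin and the caspase, divide the stock's reductant concentration by its dilution factor. A 10 mM stock diluted a hundredfold still contributes 0.1 mM. No lower dose is known to be safe, so exchange buffers as needed. Do not add oxidant.
2. Find out what state the cysteines are in, because bacterially made protein can already be S-acylated, chiefly at Cys192. Block free thiols with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include C192A and a sample without hydroxylamine.
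3. Give 2 nM cleaved protein one hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form the bilayer. Thin out crowded samples only after incubation, since concentration affects size.
4. Compare dilution-corrected spots per area with an uncleaved control and a 1 mM DTT sample. Both should be sparser. Other groups have had mixed results, so let this comparison establish the loss for this preparation, and titrate any reductant that must remain.
5. Only then fit photon counts with Gaussians at integer multiples of a GFP monomer measured on the same scanner, allowing for nonfluorescent tags. Expect mostly dimers and trimers.

The report should present density and size as separate findings. Restored density would not prove that the assemblies permeabilize membranes. Nor would it show that DTT had stripped an acyl anchor, since disturbed thiol interactions could also explain the loss.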